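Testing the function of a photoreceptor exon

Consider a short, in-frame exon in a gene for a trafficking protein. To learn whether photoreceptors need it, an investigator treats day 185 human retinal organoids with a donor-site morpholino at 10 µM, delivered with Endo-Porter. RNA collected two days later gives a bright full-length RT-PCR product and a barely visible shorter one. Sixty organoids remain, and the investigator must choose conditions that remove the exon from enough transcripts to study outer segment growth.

Extend the treatment before increasing the concentration. In mature organoids, skipping can accumulate for weeks, so a two-day sample understates it. Expect roughly a third of transcripts to be skipped four weeks after one dose, and over half with weekly dosing. Higher concentrations strengthen the early band, but toxicity rises from about 25 µM.

Keep 10 µM if lactate dehydrogenase release remains near baseline. Assign organoids to one dose or four weekly doses, each with age-matched organoids receiving control oligo, and record all medium changes. Harvest at weeks one, two and four, and calculate:

Percent skipping = 100 × skipped / (skipped + full-length).

Verify the loss of exon-containing RNA by quantitative PCR, and examine outer segments at week four. Measure total RNA and protein for the gene as well. Because an in-frame skip can lower protein, an exon-specific claim requires comparison with a knockdown of every isoform.

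These expectations rest on limited evidence, which your own time course will test. If its final value is the highest, the peak has not yet been located.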